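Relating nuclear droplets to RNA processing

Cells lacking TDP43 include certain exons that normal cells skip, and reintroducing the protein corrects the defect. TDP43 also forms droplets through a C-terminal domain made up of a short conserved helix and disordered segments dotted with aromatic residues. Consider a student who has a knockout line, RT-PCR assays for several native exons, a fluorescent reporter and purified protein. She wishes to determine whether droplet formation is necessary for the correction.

Replace only the phenylalanines of the disordered C-terminal segments with serine, and leave the other aromatics and the helix alone. This suppresses condensation while maintaining most exon skipping.

It may seem more thorough to eliminate all aromatics around the helix. Doing so, however, sacrifices two neighboring tryptophans on which splicing partly depends and droplet formation does not. The resulting defect is easily mistaken for a need to condense. The general rule is to begin with the most numerous aromatic type, extend the substitution only as far as necessary, and examine rarer types in separate mutants.

The student should verify the loss of condensation in nuclei of comparable concentration and with full-length protein, both alone and mixed with RNA. She should then compare per-cell reporter ratios (skipping signal over constitutive signal) at equal TDP43 levels, using wild type and disordered-domain and RNA-binding deletions as benchmarks. RT-PCR in stable lines with near-normal expression checks the verdict.

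Retained activity counts against necessity. Support comes from a single cultured line, and assemblies too small to see remain possible.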